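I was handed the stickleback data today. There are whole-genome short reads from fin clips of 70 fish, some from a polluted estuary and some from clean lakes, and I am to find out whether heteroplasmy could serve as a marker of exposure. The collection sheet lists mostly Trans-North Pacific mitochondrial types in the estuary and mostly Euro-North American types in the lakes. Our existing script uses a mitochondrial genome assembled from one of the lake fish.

If I just run the script, ancestry could pass for pollution. The estuary fish are probably farther from that reference, so I should expect extra mixed sites there even if exposure does nothing. Deep coverage, mapping quality above 30 and a 15% cutoff won't protect me. Each fish needs scoring against its own clade.

I'll use the first alignment to place fish on a coding-region tree, and resist dropping the messy ones. Then I need an intact, complete sequence near the base of each clade, with no nonsense variants or clustered reversions and few private mutations.

I don't know how large the effect is in stickleback, and the evidence behind it is narrow. So I'll run every fish against each reference separately, with settings unchanged, and rank-test mixed and missing coding counts within clades. If each clade looks cleaner on its own reference, that indicates bias.

Only matched counts go into the exposure comparison, which I'll show with and without outliers. Even then, I can't assume that every call is free of contamination or nuclear copies.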